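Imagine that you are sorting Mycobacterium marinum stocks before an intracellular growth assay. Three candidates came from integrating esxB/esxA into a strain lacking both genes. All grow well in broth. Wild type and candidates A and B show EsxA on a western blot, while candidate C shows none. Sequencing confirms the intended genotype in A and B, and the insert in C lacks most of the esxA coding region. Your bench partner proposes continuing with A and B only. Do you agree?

You should agree. There is a circumstance in which dropping a clone with an empty lane is a mistake, and it arises when the clone is genetically correct. An intact insert may supply too little EsxA for the antibody to detect and still supply enough for roughly wild-type growth.

Now look at the sequencing for C. Most of esxA is missing, and the parent has no native copy. There is no source of intact EsxA for the blot to overlook. A longer exposure or a better antibody would not change the decision, so you can take the empty lane at face value and exclude C.

Continue with A and B in the usual way. Infect amoebae alongside wild type and the deletion, check that starting loads are similar, and follow fluorescence for about 72 hours at 25°C. Do this in at least three independent experiments, normalize each curve to its starting value, and report both candidates. Accept each one if its growth reproducibly exceeds the deletion's and approaches that of wild type.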